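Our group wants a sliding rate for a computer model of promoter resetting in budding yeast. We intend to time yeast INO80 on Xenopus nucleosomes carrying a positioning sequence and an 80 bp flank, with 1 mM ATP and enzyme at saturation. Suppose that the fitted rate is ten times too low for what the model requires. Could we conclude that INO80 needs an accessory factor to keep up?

Too little enzyme would be most people's first explanation, but saturation rules that out.

The difficulty is that you'd be assigning to the enzyme a number measured with another organism's substrate. A rate belongs to the pair. An unfamiliar partner can lower it greatly, probably by making the activated conformation harder to reach, and the shortfall then looks like a missing component.

Your model concerns yeast chromatin, while your tubes contain frog histones. At 10°C these slow INO80 about 45-fold, which is more than your whole gap. They also obscure its structural response to nucleotide, while leaving flank sensing intact. You could end up hunting for a factor that isn't needed.

So that conclusion wouldn't follow. Measure the rate with histones matched to the enzyme, meaning yeast H2A, H2B and H3, with Xenopus H4 as an acceptable replacement. Use 40 nM enzyme and 10 nM nucleosomes on the same DNA. Don't simply multiply by 45, since the factor may differ at your model's temperature. At 30°C you will need rapid quenching, because sliding is nearly complete within 15 seconds. Enter that measured rate, noting that it comes from an artificial positioning sequence.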